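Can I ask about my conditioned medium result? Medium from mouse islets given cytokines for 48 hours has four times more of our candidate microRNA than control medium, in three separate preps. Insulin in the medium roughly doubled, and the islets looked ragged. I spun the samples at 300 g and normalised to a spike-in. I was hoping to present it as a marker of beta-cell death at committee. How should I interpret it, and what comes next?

The increase is reproducible, and release from dying cells is my best bet, but you haven't yet shown that it reflects death or comes from beta cells. Cytokines can kill non-beta cells too, so either population could be the source. Ragged islets and doubled insulin fit leakage, although insulin can also be secreted. A 300 g spin leaves debris and apoptotic bodies, and the spike-in corrects for recovery, not islet mass.

I'd work through these in order:

1. Respin medium at 2,000 g for 10 minutes, then 16,000 g for 20 minutes, and assay pellets and supernatants. Signal that pellets suggests debris or large vesicles. Use fresh medium if possible, since freezing ruptures debris.
2. Measure the microRNA in the islets, because cytokine induction could raise release without extra death.
3. Sample at 6, 24 and 48 hours alongside a death stain and miR-375 as a benchmark. Match islet number and size, and include an islet-free blank, since serum contains microRNAs.
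4. Try an unrelated killer, such as streptozotocin, and high glucose as a secretion control. A death marker should rise only with the former. Titrate streptozotocin around 1 mM for 16 hours, since slightly more can kill non-beta cells too.
5. Compare sorted beta and non-beta cells to establish the likely source. Check which are dying by counting living cells of each type against vehicle by flow cytometry, since dead cells can lose their markers.

For committee, show all three preps and call it "a candidate marker of cytokine-induced islet injury", with beta-cell death as the hypothesis. If you have time for just one experiment, measure the microRNA in the islets.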